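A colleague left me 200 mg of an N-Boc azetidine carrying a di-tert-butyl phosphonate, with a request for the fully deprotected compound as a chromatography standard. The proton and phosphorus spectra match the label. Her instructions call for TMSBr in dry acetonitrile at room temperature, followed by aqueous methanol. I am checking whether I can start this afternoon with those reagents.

I would worry if this were a diethyl ester, because the ethyl bromide released could alkylate the amine as Boc came off. That is when thiol silica with triethylamine earns its place. These esters are tert-butyl, however, so no ethyl bromide can form, and tert-butyl bromide is too hindered for the same direct substitution. I can follow her instructions without additives. I will add TMSBr under nitrogen, monitor quenched aliquots until deprotection is complete, evaporate and stir in aqueous methanol, then confirm identity and purity as usual.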